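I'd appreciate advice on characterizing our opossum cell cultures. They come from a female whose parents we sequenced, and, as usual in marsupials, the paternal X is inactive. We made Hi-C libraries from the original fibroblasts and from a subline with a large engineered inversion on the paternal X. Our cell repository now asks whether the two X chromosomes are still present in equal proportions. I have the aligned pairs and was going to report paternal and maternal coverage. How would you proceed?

I would base the report solely on trans pairs, those linking different chromosomes. Overall coverage includes cis contacts, which can make an inactive X look more plentiful than it is. Your inversion could strengthen that effect, so using the original culture as a denominator is no safeguard.

First, select nonduplicate trans pairs whose ends both reach mapping quality 30, and set aside any joining the two Xs. Next, label each end paternal or maternal from its own variants alone. Inspect every autosome's allelic balance and pool those that are not clear outliers. Then divide the X's paternal-to-maternal ratio by the pool's, separately for each culture. Report an imbalance only if it exceeds the variation among autosomes treated likewise.

As a diagnostic, repeat with all pairs, cis pairs, and cis pairs spanning at least 20 kb. A paternal surplus absent from trans points toward a contact artifact.

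The bias is known from mouse fibroblasts and may differ in marsupials, so verify your answer with genomic DNA allele ratios.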